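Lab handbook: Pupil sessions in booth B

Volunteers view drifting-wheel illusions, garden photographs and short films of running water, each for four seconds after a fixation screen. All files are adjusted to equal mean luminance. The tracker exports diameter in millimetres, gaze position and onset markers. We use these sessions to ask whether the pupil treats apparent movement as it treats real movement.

1. Subtract each trial's pre-onset baseline and average all four seconds in every condition. This matters most. Trimming the start as light reflex removes category differences that can emerge by 350-500 ms, and can make an illusion's dip and recovery resemble plain dilation.
2. Check where pilot traces separate. Evidence for these timings is thin, and brighter onsets may prolong the reflex.
3. Fit diameter = a + b × time across that divergence, roughly 400-650 ms, and compare b within volunteers. Negative slopes expose constrictions that averaging hides.
4. Report prespecified 0-2 s and 2-4 s means with full traces, because long averages dilute transients. State whether omitting the first second alters your conclusion.
5. Inspect absolute diameter at plateaus, since pupils near 8 mm can barely widen.
6. Include wheels that appear still but match in luminance, colour, shapes, contrast and spatial frequency, because image features could cause the dip.
7. Collect motion ratings afterwards, and compare people who did and did not see the same wheel move, confirming similar gaze stability. This holds the image constant. Call the effect perceptual only if these controls agree.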